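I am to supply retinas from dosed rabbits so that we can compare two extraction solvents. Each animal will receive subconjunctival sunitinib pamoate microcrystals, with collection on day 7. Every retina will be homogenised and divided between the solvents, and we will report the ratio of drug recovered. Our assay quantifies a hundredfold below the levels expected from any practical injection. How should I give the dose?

Whatever volume I pick will set how far the depot spreads, and a wider depot meets more routes of escape as well as more absorbing surface. With these crystals, a big bleb can leave several times less drug in the retina than a tiny one, probably through loss to conjunctival vessels and lymphatics. That may well happen in my rabbits.

Could it change which solvent wins? Both aliquots come from one homogenate, so they start at the same concentration, and delivery cancels out of their ratio. Even a twentyfold shortfall would leave them measurable.

I will use an ordinary, easily handled 100 µL, injected posteriorly, then mix each homogenate thoroughly and analyse the aliquots as pairs.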